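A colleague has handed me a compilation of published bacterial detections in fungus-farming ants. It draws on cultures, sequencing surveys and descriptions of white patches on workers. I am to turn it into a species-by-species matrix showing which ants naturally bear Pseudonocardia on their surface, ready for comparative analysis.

Counting every report would exaggerate the host range, so I first need each record's time in captivity, tissue, detection method and colony count.

The first two matter most. Laboratory ants can support surface bacteria missing from wild members of their species, even though some, such as Acromyrmex, hold on to their original strains. A crushed field ant may owe its signal to closely related gut Pseudonocardia. Species known only through such material stay unknown. White patches cannot identify a genus, and culturing can magnify something rare.

I will assign presence where field cuticles are repeatedly positive, and absence where enough field cuticles are negative, whatever captive workers show. For n independent colonies with no positives, the 95% upper bound on prevalence is 1 − 0.05^(1/n), given reliable detection. Five negative colonies still allow about 45%.

Then I will see whether contradictions vanish as I drop weaker evidence. How often captive ants acquire these bacteria is poorly known, so testing a suspected case means sampling the same colonies at collection and again after rearing.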